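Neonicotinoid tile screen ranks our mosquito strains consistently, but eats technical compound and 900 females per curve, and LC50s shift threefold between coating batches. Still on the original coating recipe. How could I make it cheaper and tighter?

I'd change the coating recipe first. If it's technical compound in plain acetone, much of it probably ends up as crystals that mosquitoes barely pick up, which would explain both the consumption and the batch shifts. Adding MERO usually cuts the neonicotinoid dose needed substantially, but tiles need more than bottles. At the usual bottle level of 800 ppm, they can take tens of times more clothianidin than at 2,000 ppm.

Start at 2,000 ppm in acetone on glazed tile or glass, using 0.5 mL per 12 cm circle and drying for 24 hours in the dark. Include MERO-only controls for each strain, and step down only if they suffer. Once that level is settled, use one aliquoted stock and find the range again in tenfold steps, since the saving may differ with your compound, strains and drying time. If you already use less MERO, try raising it, and standardise its amount per area and the drying time.

Then run five doses with 40 to 50 females each, plus controls, or about 300 per curve. Spread these over three independent coatings, since extra mosquitoes on one batch can't average out batch error. Test strains side by side and report LC50 ratios against your susceptible reference. For routine ranking, one or two informative doses may be enough.

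Before switching, compare both recipes on your most and least susceptible strains, because MERO can shrink differences, especially cuticular ones, and your old LC50s won't carry over. If the ranking blurs or batches still drift, try topical application, which takes more handling but delivers a known dose with very little compound.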